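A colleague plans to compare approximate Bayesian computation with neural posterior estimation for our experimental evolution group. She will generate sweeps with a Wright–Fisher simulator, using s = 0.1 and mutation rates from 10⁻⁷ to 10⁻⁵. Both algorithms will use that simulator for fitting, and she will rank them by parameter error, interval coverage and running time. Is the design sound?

It is. Selection this strong calls for care when Wright–Fisher is fitted to chemostat dynamics, where it overestimates mutation rates severalfold. That bias requires a difference between the process producing the data and the model fitted to them. Here one simulator does both jobs, so the mismatch is absent, and differences in recovery will reflect the algorithms she wants to compare. She needs neither a chemostat model nor a rate correction. She should give both algorithms the same test sweeps, priors and simulation budget, and run the benchmark as planned.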